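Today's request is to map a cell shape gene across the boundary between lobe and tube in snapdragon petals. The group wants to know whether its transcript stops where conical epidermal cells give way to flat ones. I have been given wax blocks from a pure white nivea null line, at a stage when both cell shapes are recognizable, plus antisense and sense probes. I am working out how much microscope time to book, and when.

I should dewax and hybridize as normal, and book one imaging session after the signal develops. An earlier session pays off when expression is being compared with magenta or yellow regions, since those colours can survive in wax and are then lost as the slides are processed. These flowers are pure white. A nivea null lacks the chalcone synthase needed for both anthocyanins and aurones, so there is no colour pattern to rescue.

The boundary I need is built from cell walls, and it will still be there alongside the signal. One image can show both.

I will cut lengthwise through lobe and tube, as nearly perpendicular to the surface as I can, because oblique cuts disguise cones. Adjacent sections will get the sense probe. On the finished slides I will mark the change in cell shape and the end of expression, then count the cells between them in several flowers. Where the shape changes gradually, I will record a transition zone and report whether expression ends inside it.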